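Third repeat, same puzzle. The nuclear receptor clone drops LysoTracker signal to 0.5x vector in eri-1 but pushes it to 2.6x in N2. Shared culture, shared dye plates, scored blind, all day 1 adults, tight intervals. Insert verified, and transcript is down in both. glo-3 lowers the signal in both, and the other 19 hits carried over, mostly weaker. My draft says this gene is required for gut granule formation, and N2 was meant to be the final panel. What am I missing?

You may be missing a dose response that changes direction. Transcript being down in both strains doesn't mean it is down equally, or in the same cells. My best bet is that partial loss expands or further acidifies the compartment, while deeper loss in eri-1 damages the intestine or reduces dye uptake. Your controls make the reversal convincing, so "required for gut granule formation" can't stand as written, especially as LysoTracker reports uptake and acidity as well as granule number.

First, look at both strains without dye. Count birefringent granules under polarized light and autofluorescent ones in the DAPI channel, with vector and glo-3 alongside. If granules persist in the dim eri-1 animals, you have a staining defect, so check pumping and gut morphology. In N2, see whether the extra signal comes from more granules, bigger or brighter ones, or other compartments. PGP-2::GFP or GLO-1::GFP will confirm their identity.

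In the same run, dilute the clone with OD-matched vector bacteria to 100, 50, 25, 10 and 3% in both strains. Measure staining and transcript at each dose, using primers outside the insert. If eri-1 goes above vector as knockdown weakens, dose is your explanation.

If it never does, consider an off-target effect, since nuclear receptors have many close paralogs and enhanced RNAi could silence a second one. A nonoverlapping fragment avoiding the DNA-binding domain tests that. After that come knockdown in additional tissues and an interaction with eri-1 or its background. Intestine-specific RNAi addresses the former, and an independent enhancer such as rrf-3 helps with the latter, though it shares eri-1's endogenous small RNA defect.

For the final panel, I'd use a null allele in N2 with rescue, or an intestinal degron if the null is lethal. Order or start it now. If the null lacks granules by markers, your claim holds. Until then, show both strains and say that knockdown alters LysoTracker staining in opposite directions in the two backgrounds.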